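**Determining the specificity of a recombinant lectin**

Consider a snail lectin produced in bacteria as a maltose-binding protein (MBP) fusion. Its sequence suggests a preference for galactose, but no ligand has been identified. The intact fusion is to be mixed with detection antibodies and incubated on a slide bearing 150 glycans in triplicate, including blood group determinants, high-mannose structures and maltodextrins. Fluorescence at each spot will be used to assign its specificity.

Include 10 mM maltotriose during preincubation and binding, and 1 mM in each wash, to keep MBP off the maltodextrins. Maltose, the obvious competitor, can fail even at 10 mM because longer printed chains bind the tag more strongly. Competition weakens affinity by 1 + [competitor]/Kd, making maltotriose (Kd about 0.16 µM) six times as effective as maltose (about 1 µM). These concentrations have not been optimized, so confirm suppression using MBP alone with and without maltotriose. Blank starch spots cannot exclude α-glucan specificity, as the competitor may also inhibit the lectin.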